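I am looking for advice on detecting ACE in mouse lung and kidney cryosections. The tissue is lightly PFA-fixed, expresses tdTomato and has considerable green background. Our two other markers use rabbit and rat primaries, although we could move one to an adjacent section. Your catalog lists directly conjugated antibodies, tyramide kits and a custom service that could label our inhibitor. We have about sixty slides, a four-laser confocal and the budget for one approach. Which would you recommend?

I'd choose a directly conjugated anti-ACE antibody in Alexa Fluor 647 or equivalent, validated on mouse sections. ACE is abundant in lung endothelium and proximal tubule brush border, and far-red avoids both tdTomato and the green background. Tyramide is only worthwhile for scarce targets, while a labeled inhibitor needs development and may not bind fixed enzyme. On a small inhibitor, the dye itself can also weaken binding, so you might have to test several dyes and choose for affinity before color.

- Titrate the antibody at 1, 3 and 10 µg/mL overnight at 4 °C before staining all sixty slides.
- Put your stronger remaining marker in the 488 channel and move the other to far-red on an adjacent section, keeping DAPI.
- If the conjugate is rabbit or rat, finish the secondary first, then block with 5% matching normal serum before adding it.
- Include an unstained kidney section, because proximal tubules autofluoresce strongly.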